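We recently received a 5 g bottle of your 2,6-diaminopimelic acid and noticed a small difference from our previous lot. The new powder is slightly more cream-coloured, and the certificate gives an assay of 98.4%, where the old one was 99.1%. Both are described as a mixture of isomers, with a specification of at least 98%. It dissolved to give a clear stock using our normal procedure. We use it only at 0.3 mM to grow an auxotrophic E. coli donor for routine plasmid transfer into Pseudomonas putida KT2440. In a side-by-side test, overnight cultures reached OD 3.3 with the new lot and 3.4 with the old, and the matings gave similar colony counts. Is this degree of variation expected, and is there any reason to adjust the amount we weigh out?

Yes, this is normal variation between lots, and there is no need to adjust the amount. Both lots meet the specification of at least 98%, and a slight difference between white and cream is common for this material.

The assay difference would change a 0.300 mM solution to about 0.298 mM, far too little to affect your donor. Your comparison bears this out, as ODs of 3.3 and 3.4 are within ordinary measurement variation and the matings performed alike.

Please carry on using about 57 mg per litre, and keep the bottle tightly closed and dry at the temperature given on the label.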